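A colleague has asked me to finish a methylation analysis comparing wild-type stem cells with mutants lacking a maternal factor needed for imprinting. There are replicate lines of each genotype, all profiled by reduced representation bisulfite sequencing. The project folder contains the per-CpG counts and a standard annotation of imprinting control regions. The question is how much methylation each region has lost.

Before averaging anything, I must plot every covered CpG around each region, taking in any gaps between its intervals and 1–2 kb beyond its ends. Annotations are approximate and these libraries are patchy, so clipping to the annotation could remove almost all of a locus's signal.

I'll mark hits from a genome-wide test on those plots (at least 20 reads in each sample, at least 25 percentage points of change, q ≤ 0.01). What I'm seeking is half-methylated DNA in wild type that collapses across mutant replicates. A gap behaving that way gets merged in. An adjoining run gets included up to its last such CpG. Other edges stay put, since blanket padding brings in unrelated DNA.

With those boundaries locked, I'll take the mean of 100 × methylated/total reads over all sites passing the depth filter, significant or otherwise. I'll record both versions of each score and CpG count, checking that wild type stays around 50%.

Precedent is slim, and choosing edges this way can flatter the effect, so consequential changes need independent lines.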